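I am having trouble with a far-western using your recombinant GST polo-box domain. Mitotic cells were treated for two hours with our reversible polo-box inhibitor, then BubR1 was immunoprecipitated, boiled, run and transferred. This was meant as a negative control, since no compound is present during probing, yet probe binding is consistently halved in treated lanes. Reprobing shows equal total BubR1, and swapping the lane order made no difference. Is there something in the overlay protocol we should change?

Your overlay is probably working correctly. The polo-box domain binds phosphorylated BubR1, chiefly at T620, and displacing Plk1 for two hours can expose that site to cellular phosphatases. Inhibiting Plk1 may also weaken its positive feedback on Cdk1, which phosphorylates T620. Boiling removes the compound but cannot restore the phosphate, so these lanes are not a negative control.

For your next run:

- Measure phospho-T620 relative to total BubR1. A similar halving would support phosphate loss.
- Blot inputs for phospho-CDK substrates, since the Cdk1 effect may not hold in every system. If they fall, shorten treatment or lower the dose.
- Check cyclin B1 for mitotic exit. If it falls, collect by shake-off and include 10 to 20 µM MG132 in both arms.
- Use lambda phosphatase-treated BubR1 and GST alone as negative controls.
- Add compound only after lysis, with phosphatase inhibitors present, to test for carryover. Binding should match vehicle.

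Recovery after a 30 to 60 minute washout in arrested cells would show that the change is reversible.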